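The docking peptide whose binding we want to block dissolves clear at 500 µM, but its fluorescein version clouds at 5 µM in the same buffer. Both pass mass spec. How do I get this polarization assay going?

The dye has most likely made the peptide aggregate, since fluorescein adds a hydrophobic surface and negative charge. Docking peptides are often basic, so labeling can bring the net charge close to zero. You only need about 10 nM tracer, 500 times below where it clouds, so this batch may well be usable.

1. Dissolve fresh solid in DMSO at 0.5 to 1 mM. Measure the concentration on a clear dilution at pH 9, using absorbance near 494 nm and an extinction coefficient of roughly 75,000 per molar per centimeter.
2. Dilute to 1 µM in DMSO, then a hundredfold into buffer with rapid mixing, avoiding any micromolar aqueous step. Use pH 7.5 to 8, 0.01% Tween-20 and nonbinding plastics. If the peptide came as a TFA salt, check that it has not acidified the buffer, because fluorescein is less soluble and dimmer in acid.
3. Read tracer alone from 1 to 100 nM. Intensity should be linear, and polarization low and constant once above background, typically 30 to 80 mP. High or climbing polarization, or intensity lost after a hard spin, indicates aggregates.
4. If it still aggregates, compare 50, 150 and 300 mM NaCl and try pH 8.5, if the protein tolerates it. Improvement with salt suggests charge pairing, while worsening suggests hydrophobic association, for which more detergent or up to 5% DMSO may help.
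5. Once the tracer behaves, titrate the protein, then compete with your unlabeled peptide at 50 to 80% binding. A return to the free tracer value shows that binding is through the docking site rather than the dye.

If it aggregates even at 10 nM, or cannot be competed off, you need a new tracer, but it need not be this peptide. If another partner uses the same docking site, label its peptide, choosing the tightest binder likely to stay soluble. Repeat steps 3 and 5, with your soluble, unlabeled peptide as the competitor to check that they exclude each other. Confirm eventual hits against your own partner, for example by pull-down, since the contacts may differ.

Otherwise, have yours remade with a short PEG spacer and a more soluble, sulfonated dye such as Alexa Fluor 488. Choose the end furthest from the binding residues, though that does not guarantee solubility, and check that the whole conjugate keeps a clear net charge.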